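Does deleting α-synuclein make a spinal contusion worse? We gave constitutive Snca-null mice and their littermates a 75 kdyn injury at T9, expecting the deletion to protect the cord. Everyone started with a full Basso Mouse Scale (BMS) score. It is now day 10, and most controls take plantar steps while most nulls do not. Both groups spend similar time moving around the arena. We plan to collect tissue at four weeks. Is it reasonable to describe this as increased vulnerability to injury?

Scores like yours can arise when stepping circuits survive but receive too little drive. A contused cord probably leans harder on descending dopamine, so a weakness hidden in intact nulls becomes visible. They can end up roughly two points behind with more spared axons and ordinary activity. You therefore can't infer extra damage yet.

Use day 14 to stimulate the receptors directly:

1. Score nulls and littermates undrugged, keeping those values for your recovery curve.
2. Inject the D1/D5 agonist SKF-81297 intraperitoneally at 1 mg/kg, preferably randomizing some of each genotype to vehicle.
3. After 15 minutes, have the same blinded observers score again, noting who reaches plantar stepping (BMS of at least 4).
4. Time movement over 10 minutes, on and off drug.
5. Compare after-minus-before changes between genotypes.

A short-lived rise only in nulls, with activity unchanged, supports inadequate drive without proving dopamine deficiency. Equal rises suggest nonspecific facilitation, and no rise is inconclusive. Support for this approach is limited, and your controls have less room to improve, so include low-scoring controls if possible. Assess protection itself by counting axons and neurons in each sex.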